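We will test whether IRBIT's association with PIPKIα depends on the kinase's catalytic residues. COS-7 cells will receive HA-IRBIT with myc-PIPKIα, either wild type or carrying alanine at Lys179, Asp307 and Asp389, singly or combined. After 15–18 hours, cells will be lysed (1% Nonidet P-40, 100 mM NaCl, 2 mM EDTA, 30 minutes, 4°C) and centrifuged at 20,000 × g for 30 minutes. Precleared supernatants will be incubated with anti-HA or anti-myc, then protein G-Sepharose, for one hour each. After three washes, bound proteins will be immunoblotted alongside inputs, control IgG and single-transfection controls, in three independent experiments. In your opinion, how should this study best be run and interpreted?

Let's draw what gives us a band: IRBIT and kinase must both be soluble, then stay together through two hours of incubation and three washes. We want the mutations to affect only their association.

Active PIPKIα makes PIP2 and reorganises actin, while inactive mutants will do so less. Could that produce a difference in co-precipitation? Actin would have to bridge much of the IRBIT to the kinase, or pull one construct substantially out of solution. Cold detergent extraction, dilution and the 20,000 × g spin disrupt or remove most large actin structures, and we have no particular reason to think that the remaining filaments carry IRBIT. Unequal extraction would show in our inputs and in the kinase recovered. Actin is therefore an unlikely explanation for a marked loss at comparable kinase levels, and we don't need actin drugs.

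Could the alanines instead unfold the kinase? Replacing active-site side chains usually preserves the fold, although the triple mutant is more vulnerable. We should give most weight to single mutants with normal soluble expression. They also offer a useful comparison: if one inactive mutant retains IRBIT while another loses it, loss of activity and its downstream effects cannot readily explain the difference.

We can run the study as planned, keeping lysates cold with the usual protease and phosphatase inhibitors, since IRBIT is a phosphoprotein. From unsaturated blots, we quantify IRBIT per precipitated myc-kinase and kinase per precipitated HA-IRBIT, relative to wild type at comparable inputs. A reduction in both directions, with clean IgG and single-transfection controls, means that the residue contributes to the association. Unchanged recovery means it is dispensable under these conditions. A loss would fit IRBIT engaging the catalytic region, while a claim of direct contact would need purified proteins.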